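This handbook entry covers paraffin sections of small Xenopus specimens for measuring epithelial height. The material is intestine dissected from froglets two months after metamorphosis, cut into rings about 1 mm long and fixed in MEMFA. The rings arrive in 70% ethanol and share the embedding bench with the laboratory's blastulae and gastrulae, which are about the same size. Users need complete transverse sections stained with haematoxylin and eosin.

Use the ordinary short schedule. Overnight xylene, for 12–16 hours, is reported to help with blastulae and gastrulae, possibly because their dense yolk exchanges solvents slowly. Froglets used up their yolk long ago, so that reason does not apply to these rings.

1. Dehydrate through graded ethanol, finishing with two changes of absolute ethanol, because remaining water prevents proper clearing.
2. Clear in xylene for about 30 minutes in total, with one change, until the tissue is translucent. Thin gut wall clears quickly, and prolonged exposure can make it brittle.
3. Infiltrate for about an hour in paraffin just above its melting point, changing the wax once to remove carried-over xylene.
4. Embed each ring with its cut end facing down, since oblique sections exaggerate epithelial height.
5. Cut a trial ribbon at about 5 μm and inspect it before processing the rest. Soft patches call for a check of the reagents and infiltration.
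6. Dewax, rehydrate and stain as usual. Measure only where the epithelium is unbroken, so that tears do not distort the values.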